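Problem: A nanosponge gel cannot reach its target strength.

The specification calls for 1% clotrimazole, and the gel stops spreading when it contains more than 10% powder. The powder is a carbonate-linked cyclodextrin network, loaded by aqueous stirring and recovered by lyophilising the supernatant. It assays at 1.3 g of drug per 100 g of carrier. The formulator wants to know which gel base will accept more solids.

Revisit the loading step before changing the base. The target needs about 11 g of drug per 100 g of carrier. Water probably starves the network of dissolved clotrimazole, and drying only the supernatant loses settled product. An ethanol soak can deliver something like ten times as much, even though it weakens inclusion.

1. Verify that absolute ethanol leaves the polymer solid and non-sticky.
2. Dissolve the drug fully at 10 mg/mL, add carrier at 5 mg/mL and stir for 48 hours at ambient temperature, away from light.
3. Keep the filter cake and dry it for about three days at 25 °C.
4. Extract 20 mg in 10 mL of a good drug solvent, sonicating for one hour and stirring overnight. Determine 100 × drug mass / carrier mass by UV.
5. Check for surface drug against a physical mixture, using electron microscopy, infrared, solid-state NMR and early release.

Success with clotrimazole is not assured, so include water and 50% ethanol with identical recovery. Recalculate the gel from the best confirmed value.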